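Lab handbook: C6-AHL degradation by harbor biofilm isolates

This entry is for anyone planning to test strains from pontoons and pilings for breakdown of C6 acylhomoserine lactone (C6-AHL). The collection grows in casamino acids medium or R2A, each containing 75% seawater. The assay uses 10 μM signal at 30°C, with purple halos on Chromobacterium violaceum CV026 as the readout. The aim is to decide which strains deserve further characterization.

Transfer the cells into phosphate-buffered saline (PBS) before exposing them to AHL. Both of our growth media can extinguish the CV026 response after a day, even when sterile. Dosing the cultures directly can therefore make the whole collection appear to degrade the signal.

1. **Culture each strain for 24 hours in its usual medium.** These media are still the right ones for growth, since they can be removed before the assay.

2. **Pellet the cells and pipette off the medium carefully.** This step matters most. The mechanism of the interference is unresolved, but taking the medium away helps whether it acts on the signal or on the reporter.

3. **Resuspend in 0.5 mL of 1× PBS containing 10 μM C6-AHL.** Genuine degraders can be identified under these conditions, though the method has not been benchmarked against incubation in medium.

4. **Prepare a cell-free tube from the same solution.** It shows whether the signal remains detectable after identical handling without bacteria.

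5. **Shake all tubes overnight at 30°C.** The cells need time to act, and the control must age for just as long.

6. **Centrifuge and test the supernatants on CV026.** Pigment around a sample indicates that signal remains.

7. **Require a strong control halo before scoring.** Without it, a blank sample cannot be credited to the strain. If the halo is faint or absent, inspect the AHL stock, buffer and biosensor, then repeat.

8. **Log halo loss as a candidate for confirmation.** Log a retained halo as no activity detected, because step 2 discards enzymes already secreted.

To assay directly in some other medium, first incubate 10 μM C6-AHL in that medium and in PBS, both without cells, for 24 hours at 30°C. Compare replicate wells on CV026. Adopt the medium only if both halos are similarly strong, its cell-free control passes in every run, and the samples stay below about pH 7.5. In all other cases, follow the eight steps above.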